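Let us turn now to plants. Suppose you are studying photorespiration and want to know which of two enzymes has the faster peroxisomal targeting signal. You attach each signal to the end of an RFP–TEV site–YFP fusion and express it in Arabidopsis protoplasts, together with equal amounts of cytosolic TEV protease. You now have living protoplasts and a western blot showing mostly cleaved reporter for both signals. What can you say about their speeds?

Those cleaved bands collect cuts made anywhere in the cell. Peroxisomes take in folded complexes, so protease probably accompanies its substrate and continues cutting, masking differences in speed. That is an inference, so look for yourself: RFP concentrated in peroxisomes arrived before it was cut. Find the organelles by YFP, subtract background, and measure B, peroxisomal over cytosolic RFP brightness. Then calculate the imported fraction, f = Bv/(Bv + 1 − v). Measure v in your own protoplasts as the peroxisomal share of peroxisomal plus cytosolic volume, excluding vacuoles and chloroplasts. The faster signal gives the larger f.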